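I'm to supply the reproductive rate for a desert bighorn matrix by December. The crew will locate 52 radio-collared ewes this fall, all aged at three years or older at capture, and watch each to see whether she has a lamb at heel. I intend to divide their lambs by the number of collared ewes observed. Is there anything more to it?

Confirming who is in my denominator comes first, and here every animal is a known adult female. With general herd counts that kept coming up short of yearlings, I'd suspect some were being classed as ewes. Then I'd combine the two classes and give yearling females double the ratio. No yearling can slip into this collared sample, though, so doing that would add lambs that don't exist. I'll take lambs per collared ewe, multiply by 0.5 for daughters, and assign it to adult females alone.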